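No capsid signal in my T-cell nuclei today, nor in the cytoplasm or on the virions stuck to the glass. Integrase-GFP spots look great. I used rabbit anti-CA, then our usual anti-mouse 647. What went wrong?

Your secondary doesn't match your primary. Anti-mouse 647 won't detect rabbit anti-CA, which explains why even the virions on the glass are blank while integrase-GFP, which needs no antibody, looks fine.

The rabbit primary should still be bound, so you can probably rescue these samples:

1. If they are mounted, soak the coverslips in PBS until they lift without force, then wash three times for five minutes. Be gentle, because T cells detach easily.

2. Block for 20 to 30 minutes in your usual buffer.

3. Add a cross-adsorbed anti-rabbit 647 at 1:500 to 1:1,000 for an hour at room temperature in the dark.

4. Wash three times and remount.

If the sample also contains a mouse primary, that target now occupies 647, so use anti-rabbit in a free channel, such as 568. If hardened mountant won't release, stain a spare coverslip from the start.

Look at the virions on the glass first, where most GFP spots should now be CA-positive. If they stay blank, repeat with fresh primary. If they light up but the nuclear spots remain weak, CPSF6 is probably masking the capsid. T cells generally need both PF74 while alive (15 µM, 2 hours or the shortest effective pulse) and ice-cold methanol for 10 minutes after PFA. PF74 can open and move capsids, so check nuclear spot counts against DMSO, and measure location, integrity and DNA exposure without it.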